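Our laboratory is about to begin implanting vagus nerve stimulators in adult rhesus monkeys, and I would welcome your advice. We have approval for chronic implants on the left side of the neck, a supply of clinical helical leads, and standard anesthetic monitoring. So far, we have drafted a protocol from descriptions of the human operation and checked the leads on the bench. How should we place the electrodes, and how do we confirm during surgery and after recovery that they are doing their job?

The main change to your draft is to find the sympathetic trunk and move it away before applying the lead. Human technique assumes that it sits safely behind the carotid sheath. In these monkeys it normally travels next to the vagus, and you should be prepared for fusion in very roughly a quarter. Enclosing both can speed the heart when you expected slowing.

**Expose and separate the nerves.** Open the sheath and loosen about 3 cm of vagus with blunt dissection and vessel loops. Inspect the trunk's full exposed course under magnification, as the nerves can converge midway. If it appears to be missing, they may be fused. Peel away a separate trunk. For a merged one, make an exception to preserving the epineurium: gently open the common covering and ease the nerves apart, keeping fascicles intact.

**Place the lead.** A 2 mm inner diameter should suit animals of about 8–12.5 kg. Wrap the contacts first and the anchor last, then verify that no coil contains the trunk. Impedance near 2.4 ± 1 kΩ at 1 kHz supports electrical integrity only.

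**Stimulate before closure.** Maintain unassisted breathing with propofol. Record at least 30 seconds of rest, stimulate for 30 seconds, and rest at least 30 more. Brief bursts miss the response, which needs about 15 seconds to emerge. Set biphasic pulses to 30 Hz and 100 µs per phase, and advance from 0.2 mA. Using 100 × (rate − baseline) / baseline, look for breathing to drop consistently by more than 20%, commonly at 0.8–1.2 mA. The heart should slow only slightly, so do not chase bradycardia. Should it accelerate, search for trapped sympathetic tissue, rewrap, and repeat.

**Recheck after recovery.** Beginning around two weeks, deliver 10-second awake trains, ending at any sign of discomfort. On nasal capnography, a carbon dioxide dip at roughly 0.5–1 mA is more dependable than breathing rate.

Experience behind this advice is slim, so document your own anatomy and thresholds. Other anesthetics may behave differently, and no step rules out sympathetic fibers carried by the vagus itself.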